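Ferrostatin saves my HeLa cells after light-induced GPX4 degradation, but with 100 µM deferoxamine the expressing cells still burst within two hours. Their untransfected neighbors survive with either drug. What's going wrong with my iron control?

Probably nothing is wrong with the drug, but it isn't reaching the iron that matters. Deferoxamine crosses membranes poorly and mainly binds extracellular iron. Spread to neighbors appears to need that iron, while cells that abruptly lose GPX4 probably die using their own. It can therefore save the neighbors and leave the expressing cells unprotected, even with hours of pretreatment.

Use a chelator that enters quickly, such as 100 µM 2,2'-bipyridyl (1:1000 from 100 mM in DMSO), added 30 to 60 minutes before light and kept in the medium. Ciclopirox at 5 to 10 µM is an alternative. Include a treated dark well to check toxicity and construct expression, and confirm that GPX4 is still degraded under chelation.

This split may not hold in every system, so check it on one plate. Compare bipyridyl and deferoxamine alongside vehicle and ferrostatin. Deferoxamine deteriorates in solution, so dissolve fresh mesylate salt at 50 mM in water and freeze single-use aliquots at −20 °C. Mark expressing cells before illumination, since their tag is degraded too, and score them separately from neighbors. Rescue of expressing cells by bipyridyl supports iron dependence, while rescue by fresh deferoxamine points to your old stock. If neighbors die with vehicle but survive with deferoxamine, it is blocking spread.

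If bipyridyl also disappoints, GPX4 loss may be so abrupt that residual iron is enough to kill. Reduce the light dose until death takes four to six hours, and score time to rupture so that you can see a delay. Check the chelators against a just-lethal dose of RSL3, titrated around 1 µM. You can also test from the other direction by loading cells overnight with about 25 µg/mL ferric ammonium citrate, which should accelerate death that ferrostatin still blocks.

Your ferrostatin rescue already supports ferroptosis. Keep that control, since bipyridyl also binds other metals.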